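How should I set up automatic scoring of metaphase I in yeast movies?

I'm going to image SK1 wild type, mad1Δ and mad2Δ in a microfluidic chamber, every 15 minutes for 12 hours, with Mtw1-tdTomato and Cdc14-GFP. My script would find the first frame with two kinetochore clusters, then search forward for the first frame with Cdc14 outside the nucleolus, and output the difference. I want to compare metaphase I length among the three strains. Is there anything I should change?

Change the forward search first. During meiosis I in SK1, Cdc14 release frequently comes before kinetochore splitting in both of your mutants. A script that starts looking at splitting will give those cells a zero, lose them, or pick up the meiosis II release instead.

Here is a workflow that handles them.

1. Detect three events independently in each cell: kinetochore reclustering at prophase exit (R), splitting into two clusters (S), and the first Cdc14 release (C).

2. Plot C − S cell by cell, allowing negative values. If a cell released at 300 minutes and split at 330, it would score −30 minutes. That records a reversal and is not a metaphase duration.

3. Output S − R as a separate result. Both mutants take longer than wild type here. Don't substitute C − R, which is shorter in the mutants and masks that delay.

4. Put mad3Δ in the chamber too. It has no working checkpoint but shows neither the reversal nor the delay, which is how you distinguish checkpoint loss from the additional function of Mad1 and Mad2.

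5. Make sister strains with Rec8-GFP instead of Cdc14-GFP, keeping Mtw1-tdTomato, and detect the frame of bulk Rec8 loss (L).

6. Verify in each genotype, including wild type, that L comes after S and matches the movement of kinetochores toward the poles. Rec8 loss occurs at anaphase I onset in mad2Δ. Whether it does in mad1Δ is unsettled, so this step decides whether you can use it there.

7. Calculate metaphase I as L − S. It is shortened about equally in mad2Δ and mad3Δ, and is probably shortened in mad1Δ as well.

Cdc14 release remains a reasonable anaphase I call for wild type and mad3Δ. For your comparison, report S − R for every strain and L − S for mad2Δ and the controls, adding mad1Δ when it clears step 6.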